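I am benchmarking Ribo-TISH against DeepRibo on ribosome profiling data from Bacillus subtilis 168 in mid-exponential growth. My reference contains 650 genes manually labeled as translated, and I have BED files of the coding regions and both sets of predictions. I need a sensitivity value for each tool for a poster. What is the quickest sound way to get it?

The usual shortcut is to match stop codons, but that rewards the short nested fragments Ribo-TISH often reports in bacteria, because they end at their gene's stop. Insist on 70% reciprocal overlap:

`bedtools intersect -u -s -f 0.7 -r -a reference.bed -b tool.bed | wc -l`

Dividing by 650 gives each tool's sensitivity. Since 70% is a conventional choice, show the results for `-f 0.01` and `-f 0.9` on the poster too. Steady values suggest roughly complete ORFs. A collapse at the stricter settings points to truncation, which you can confirm in a genome browser.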